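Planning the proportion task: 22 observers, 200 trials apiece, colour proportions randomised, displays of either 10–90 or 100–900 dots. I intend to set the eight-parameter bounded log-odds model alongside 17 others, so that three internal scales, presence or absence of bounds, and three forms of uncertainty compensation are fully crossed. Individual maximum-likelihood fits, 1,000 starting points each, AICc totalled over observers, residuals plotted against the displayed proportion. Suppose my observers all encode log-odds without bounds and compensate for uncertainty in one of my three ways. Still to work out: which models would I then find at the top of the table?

My first worry is that the bounded log-odds model can imitate my observers by pushing its bounds beyond the displayed proportions. With 1,000 starts, it should fit at least as well as its unbounded counterpart. But would it gain enough to win?

If bounds add two parameters, going from six to eight at 200 trials costs about 4.3 AICc units per observer, or 95 in total. Fitting noise with two spare parameters recovers roughly two units per observer, or 44 in total, and possibly less because bounds act only at the extremes. The gain would need to be about double that, so occasional observers might favour bounds, but the sum is unlikely to.

Could the compensation forms be confused? They can produce similar curves, particularly when compensation is weak. That could shuffle neighbouring models, but it gives bounds no systematic job to do, since the generating model is among my candidates.

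I therefore expect the unbounded log-odds model with my observers' form of compensation at the top, with residuals showing no trend against proportion. Its bounded twin should trail by roughly 50 units or more, and the other unbounded log-odds variants could come between them if compensation is weak. A clear win for bounds would count against my supposition.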